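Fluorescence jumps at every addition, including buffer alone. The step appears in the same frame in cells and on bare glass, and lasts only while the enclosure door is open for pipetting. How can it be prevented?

Room light is almost certainly reaching the camera through the open door, since the step also appears on bare glass. Turn off the room lights, close the blinds and turn monitors away. Confirm it by opening the door with the excitation off and adding nothing.

The lasting fix is to keep the door shut and add solutions through tubing from an outside syringe or perfusion system, allowing for its dead volume. Otherwise, pipette through a small port covered with blackout cloth.

For existing recordings, subtract a nearby cell-free region frame by frame before calculating ΔF/F or ratios, and check that buffer additions come out flat. If the leak is uneven or saturates the camera, exclude those frames.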